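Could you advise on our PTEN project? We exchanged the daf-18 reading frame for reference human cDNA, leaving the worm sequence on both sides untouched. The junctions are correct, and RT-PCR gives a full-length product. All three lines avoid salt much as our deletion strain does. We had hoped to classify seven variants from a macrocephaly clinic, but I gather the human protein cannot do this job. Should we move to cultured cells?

Rebuild the allele before leaving worms. PTEN can substitute at single copy, yet look null between the daf-18 promoter and 3′ UTR despite being transcribed. Keep the promoter and follow it with GFP::T2A, in-frame PTEN with a stop codon, and the unc-54 3′ UTR, retaining the selection cassette downstream. Use all of these, since nobody has isolated which matters, and protein shortage remains an unproven explanation. Then run the new reference line beside wild type and a matched null on the same day. Start your seven variants once rescue clearly exceeds plate variation.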